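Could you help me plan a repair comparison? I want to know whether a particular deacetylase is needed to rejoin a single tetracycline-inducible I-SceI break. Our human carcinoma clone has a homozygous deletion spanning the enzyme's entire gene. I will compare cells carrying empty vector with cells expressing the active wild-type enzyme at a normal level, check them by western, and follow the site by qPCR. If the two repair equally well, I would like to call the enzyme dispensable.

Make the direct comparison of repair your deciding experiment, because your empty-vector cells already show what happens with no enzyme at all. Trouble with negative results arises after knockdown: in human cancer cells, SIRT1 can look well depleted on a blot and still give substantial ChIP signal at an induced break. With the entire gene missing from your clone, there is no leftover pool and no cell that escaped depletion. Your usual readouts are enough.

1. Decide beforehand how large a repair difference would matter biologically, and choose the number of independent experiments to resolve it. Three is a common starting point.
2. Seed the empty-vector and expressing cells at matching densities, and handle them side by side. Take lysate for your planned western.
3. Keep an uninduced sample of each. Induce the others, starting with 1 µg/ml tetracycline for 4 hours, then wash thoroughly and replace the medium.
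4. Harvest genomic DNA at washout and 4, 16, 24 and 48 hours later.
5. Run qPCR across the cut site and at an uncut reference locus. Normalize the first to the second, then to the uninduced sample, to obtain the intact fraction, F.
6. Calculate recovery at each time as (F at that time − F at washout) / (1 − F at washout). This expresses rejoining relative to the breaks present when induction ends.
7. Plot both recovery curves and estimate their difference with a confidence interval, treating each independent experiment as one replicate.

If the empty-vector cells rejoin the site and the interval falls inside your chosen margin, take the result at face value. Report that the deacetylase is dispensable for rejoining this break in this clone, to within that margin.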